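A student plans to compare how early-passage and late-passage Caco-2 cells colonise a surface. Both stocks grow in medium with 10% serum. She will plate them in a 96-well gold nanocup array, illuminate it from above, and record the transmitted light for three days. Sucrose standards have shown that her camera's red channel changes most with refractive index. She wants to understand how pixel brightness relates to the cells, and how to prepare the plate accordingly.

A nanocup senses refractive index only in a layer far thinner than a cell. If sensitivity decays over a distance d, a cell separated from the gold by a gap h contributes roughly in proportion to exp(−h/d). Averaging over a region gives the approximation

signal ≈ S × Δn × f × exp(−h/d),

where S is the instrument's sensitivity, Δn is the index difference between cell and medium, and f is the fraction of surface under cells. Since S and Δn are largely fixed, preparation must raise f and reduce h.

Adhesion governs both. Leaving the gold bare seems to minimise the gap, but cells relying on serum proteins alone attach and spread less well. A thin, positively charged polyethyleneimine (PEI) film adds little distance and attracts the negatively charged cell surface. For Caco-2, expect it to give more signal than bare gold, poly-L-lysine or collagen IV.

Early on, f also scales with cell number. Thus 10,000 cells or fewer leave a sparse response, while 20,000 usually give a steady one. The procedure follows from this.

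1. Treat wells and blanks with 50 µL of sterile PEI at 100 µg/mL for two hours at 37°C.
2. Remove the toxic unbound fraction with two rinses of sterile water.
3. Equilibrate in warm medium and only then measure the cell-free baseline, as film and medium both contribute to the index.
4. Replace the liquid with 20,000 cells in 100 µL of identical medium, adjusting the number for well area.
5. Acquire images at 15-minute intervals for 72 hours.
6. In the red channel, take each pixel minus that frame's mean cell-free background, and track area and amplitude.
7. Validate the final plateau by staining, and confirm that blanks are level.

The model does not predict the size of the gain, and laboratories differ on it. The student should therefore titrate PEI and cell number against bare gold, and retain some uncoated wells in case PEI obscures differences between passages.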